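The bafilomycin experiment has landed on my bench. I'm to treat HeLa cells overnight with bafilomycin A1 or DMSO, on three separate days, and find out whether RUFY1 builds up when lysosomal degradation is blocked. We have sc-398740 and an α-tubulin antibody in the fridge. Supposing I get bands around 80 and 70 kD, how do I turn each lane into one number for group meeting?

Ordinarily I'd match the two bands to the long and short isoforms and add them up, but that trusts size to establish identity. With sc-398740 in HeLa, the 80 kD band is long-isoform RUFY1, while the 70 kD band is non-specific and survives RUFY1 knockdown.

That matters for an accumulation experiment. Suppose both bands start at 10 units, and the upper one doubles while the lower holds steady. My sum would go from 20 to 30, and I'd report a 1.5-fold rise for a protein that had doubled. Normalizing to tubulin wouldn't rescue it, since the unwanted band scales with loading too.

Here is what I'll do at the bench.

1. I'll lyse each dish in RIPA with protease inhibitors for 30 minutes on ice.
2. I'll spin at 16,000 × g for 10 minutes and measure protein in the supernatant.
3. I'll load equal amounts for SDS-PAGE, keeping each treated sample beside its control and running far enough to separate the two bands.
4. I'll transfer to PVDF and block overnight in 10% skim milk.
5. I'll apply primary antibody for 2 hours and HRP secondary for 1 hour, both at room temperature in PBS with 0.05% Tween 20, washing after each.
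6. I'll develop by ECL, keep an unsaturated exposure, and image α-tubulin for the same lanes.

The identity of the lower band is unknown, but I don't need it, because leaving the band out avoids its signal whatever the source. The cost is that the short isoform goes unmeasured, so I can't put "total" on my slide.

My one number per lane will be the background-subtracted 80 kD signal divided by α-tubulin. I'll divide each bafilomycin value by that day's DMSO value and plot the three ratios as long-isoform RUFY1.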